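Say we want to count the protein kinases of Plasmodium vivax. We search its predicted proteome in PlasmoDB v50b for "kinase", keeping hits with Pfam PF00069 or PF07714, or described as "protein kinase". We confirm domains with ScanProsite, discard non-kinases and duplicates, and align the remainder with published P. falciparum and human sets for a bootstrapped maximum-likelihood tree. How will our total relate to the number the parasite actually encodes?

Let's ask what this search relies on. Kinase profiles were built largely from well-studied animals, fungi and plants, and they assume a recognizable catalytic core in a correctly predicted gene. Keyword searching further assumes that someone has annotated it. We need to check both assumptions for our parasite.

Plasmodium kinases can be divergent and carry long, low-complexity insertions. However, those insertions mostly sit in loops, leaving the catalytic motifs recognizable, and P. vivax is much less AT-rich than P. falciparum. We also have two routes into the list, a domain match or a description, so a weak profile score alone need not lose a gene.

Could the annotation be too thin? To change the picture, we would need a sizeable set of kinases lacking both a domain hit and a useful name. That is plausible for a newly sequenced, isolated lineage, but P. vivax has a curated reference and shares most core genes with the closely studied P. falciparum. We might lose a few unusual members, especially at the ScanProsite step, and our tree will flag falciparum kinases without a partner. We can check those by searching the vivax genome directly.

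We also need to define what we are counting. Atypical kinases such as the RIO and PIK-related proteins may fail conventional domain confirmation, while inactive pseudokinases may pass. Each group is small and can be listed separately.

Our total should therefore be close to the true number of conventional protein kinase genes, probably short by a few at most, and roughly 70–90 in all. We should use the PvP01 reference alone and inspect borderline rejections. A total about twenty below that of P. falciparum would be expected, because its FIKK family has expanded to about twenty members while P. vivax has one.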